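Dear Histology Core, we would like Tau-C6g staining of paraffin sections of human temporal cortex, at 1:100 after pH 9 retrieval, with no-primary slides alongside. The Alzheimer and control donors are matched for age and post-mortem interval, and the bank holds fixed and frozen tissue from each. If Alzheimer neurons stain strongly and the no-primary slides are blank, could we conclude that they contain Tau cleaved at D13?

Unequal degradation after death would be most people's concern, but your matching addresses that.

The gap is that your control removes the antibody, whereas your conclusion concerns what the antibody binds. Omitting a primary abolishes its wanted and unwanted binding together, so a blank slide can't distinguish them.

You could therefore mistake another neuronal constituent for cleaved Tau, and there is reason to suspect that you would. With this protocol, Tau-C6g stains mouse brain that has no epitope for it, and preadsorption with cleaved Tau fails to abolish its staining of Alzheimer brain. The evidence is limited, and both the other target and its share of the human signal are unknown.

We would report immunoreactivity that does not establish cleavage. To go further, request the frozen tissue and run about 20 µg of lysate on a denaturing blot. Include Caspase-6-digested recombinant human Tau as the standard, with undigested Tau and wild-type mouse brain as negatives. A Tau-sized band absent from both negatives would support cleavage. Don't classify donors without a band as free of it, because Tau-C6g can miss the cleaved protein when it comes from brain.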